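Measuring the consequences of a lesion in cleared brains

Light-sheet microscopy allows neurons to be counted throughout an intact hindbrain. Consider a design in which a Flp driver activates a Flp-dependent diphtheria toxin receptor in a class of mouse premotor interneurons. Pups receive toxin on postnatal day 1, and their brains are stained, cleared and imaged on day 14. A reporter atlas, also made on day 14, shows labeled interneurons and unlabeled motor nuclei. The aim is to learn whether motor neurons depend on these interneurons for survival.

Begin by making a second reporter atlas at the age when toxin is given. Use undosed day 1 animals, cover every region to be counted, and list all labeled populations, however dim, as possible direct targets. Because clearing can weaken fluorescence, confirm apparently blank regions in immunostained sections.

The day 14 atlas cannot serve this purpose. Flp, like Cre, changes DNA permanently, but the resulting fluorescence need not stay detectable. Since killing requires little receptor, motor neurons that were barely labeled on day 1 could be destroyed directly and still appear untargeted in the later atlas. Their loss would be mistaken for dependence on interneurons.

Second, establish which candidates actually die, since some labeled populations survive. Collect treated and control brains each day until day 14, and stain for cell death and microglial accumulation. A wave of unintended death may arrive most of a week after dosing and subside within a day or two, leaving little to see in the final volume.

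Third, count marker-positive survivors in all the relevant nuclei, using the same anatomical boundaries in each brain. Express survival as 100 × ablated count / control count, with toxin-treated Flp-negative littermates supplying the denominator. Only populations that were unlabeled on day 1 qualify as specificity controls.

Fourth, recreate the interneuron lesion without the driver, for instance through targeted electroporation of the receptor, keeping the dosing age unchanged.

Fifth, ablate each unintended population by itself. A phenotype belongs to the interneurons when the fourth step reproduces it and the fifth does not. A population labeled at dosing may suffer both direct killing and loss of input, and counts from the original cross cannot separate the two.

Evidence for fading label and delayed death is narrow, resting on one Cre driver dosed at birth, and the reason for the fading is unknown. The early atlas and daily series will show whether either occurs in a particular Flp line.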